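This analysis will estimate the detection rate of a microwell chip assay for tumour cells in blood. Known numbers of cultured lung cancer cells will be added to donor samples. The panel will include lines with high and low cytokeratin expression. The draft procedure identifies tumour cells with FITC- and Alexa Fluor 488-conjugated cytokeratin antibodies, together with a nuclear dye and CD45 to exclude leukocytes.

The critical detail is that the dyes sit on the primary antibodies while some lines have little cytokeratin. In spiked blood on microwell chips, this combination leaves about nine-tenths of low-expressing lung cells uncounted. Rich lines are mostly found, so a pooled rate would disguise the failure.

The procedure will therefore use indirect staining, which detects roughly half to three-quarters of such cells. Fixed, permeabilised samples will receive unlabelled clones CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes. After three washes, they will receive subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE at 1:11 and DAPI at 0.5 µg/mL for 20 minutes, followed by three more washes. Both solutions will include 1:10 Fc receptor block. The CD45 clone will be 5B1, an IgG2a that the secondary does not recognise.

Unspiked and no-primary controls will define positivity. Because these rates need not carry over to other dyes or platforms, any such change will require comparing both stains on the lowest-expressing line. The primary outcome will be nucleated, cytokeratin-positive, CD45-negative cells divided by cells added, reported line by line.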